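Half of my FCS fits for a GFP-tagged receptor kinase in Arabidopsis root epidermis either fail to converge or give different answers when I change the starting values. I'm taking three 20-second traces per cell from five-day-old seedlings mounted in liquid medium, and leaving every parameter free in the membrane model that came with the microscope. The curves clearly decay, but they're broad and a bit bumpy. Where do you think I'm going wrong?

Most likely you have more free parameters than the curves can constrain. Fix the beam geometry from a dye calibration, and fix the GFP blinking time using cytosolic GFP at the same power. Then fit just N, one 2D diffusion time and the blinking fraction. Add a fast component only if the residuals consistently demand it, with its time shared across cells. Make it 3D, since the focus includes cytoplasm and a decay near 1 ms may be intracellular receptor. To check, double the pinhole diameter: diffusion times lengthen, while blinking barely changes.

The bumps suggest a second problem, too little clean data. Plant membrane receptors move slowly, so 20 seconds samples few crossings, and one passing vesicle or slight root movement can reshape the curve. Try three to five 60 second traces at low power in cells that have finished elongating. Hold the root under a slab of agar medium in a glass-bottomed dish and let it settle for 15 minutes.

To tell these apart, overlay your existing three curves per cell. If they agree but the fits don't, constraining the model should solve it. If they differ, inspect the intensity traces: spikes suggest vesicles, wandering suggests movement, and a steady fall suggests bleaching. Drop those segments and refit from several starting values.

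If most of the signal bleaches away even at low power, the receptor is probably largely immobile, as many plant receptor kinases are. FRAP or single-particle tracking by variable-angle TIRF will then serve you better.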